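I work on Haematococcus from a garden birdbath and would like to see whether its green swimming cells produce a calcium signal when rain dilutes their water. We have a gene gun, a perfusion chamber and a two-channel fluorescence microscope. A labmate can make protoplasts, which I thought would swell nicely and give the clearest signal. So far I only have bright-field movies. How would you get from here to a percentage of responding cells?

Start with intact cells, and treat protoplasts as a side comparison. In the related alga Chlamydomonas, wall-deficient strains can fail to spike on dilution even though most walled cells respond. The wall seems to make little difference to water entry there, and its contacts with the membrane may help sensing. That explanation is unproven, the evidence is sparse, and protoplasts are not the same as mutants. Treat these Chlamydomonas settings as a starting point to verify in your alga.

1. Shoot in dextran-linked Oregon Green BAPTA and Texas Red. Rest the cells for two hours and pick those still swimming.
2. Attach them in the chamber and run 5 mM HEPES (pH 7.4), 1 mM KCl and about 300 µM free Ca²⁺ at 3 ml/min. Calcium as high as 10 mM can provoke spikes by itself.
3. While capturing 3-5 frames per second, change quickly to deionized water plus 50 µM CaCl₂. Half-strength buffer is probably too gentle.
4. Measure the cell body separately from the flagella, which can fire independently. Smooth its green/red ratio with a Savitzky-Golay filter (window 5, order 2), then divide by a baseline fitted by asymmetric least squares.
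5. Accept rises of more than 3% that last at least two frames in a row. Real spikes may be only around 6%, so a 10% rule would lose most. Run unstimulated traces through the same procedure to check the cutoff.
6. Repeat with external Ca²⁺ removed by EGTA, or with 10 µM ruthenium red. A Chlamydomonas-like response, consisting of several brief spikes within a minute, should largely disappear.
7. Challenge any flat protoplasts with 120 mM NaCl to see whether their dye works. Cells lacking walls can respond readily to salt while ignoring dilution.

Report responders over cells tested for each preparation. Zero out of n still allows a true fraction up to about 3/n at 95% confidence.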